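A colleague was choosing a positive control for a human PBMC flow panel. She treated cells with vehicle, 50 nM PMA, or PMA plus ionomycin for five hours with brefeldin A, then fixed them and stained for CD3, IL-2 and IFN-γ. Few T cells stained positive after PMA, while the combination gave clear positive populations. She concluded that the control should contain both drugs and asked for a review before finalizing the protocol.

A weak T cell response to PMA alone would be suspicious if the measurement were IκBα loss or p65 phosphorylation at 30 minutes. Protein kinase C can drive those events throughout the T cell population, so blaming absent ionomycin could conceal a reagent or handling fault.

Her readout, however, is cytokine accumulated over five hours. Strong IL-2 and IFN-γ production also depends on calcium signaling through calcineurin and NFAT, which ionomycin supplies. A poor response to PMA by itself is expected here, and her interpretation is correct.

She should adopt PMA plus ionomycin as planned, keeping brefeldin A and the incubation time the same in the matched vehicle tube. She can gate live, single CD3-positive cells, set the cytokine boundaries with the unstimulated sample, and report the percentage positive after subtracting background. Some T cells will remain negative even with both drugs, since subsets differ in the cytokines they make. The PMA-only result needs no troubleshooting, and the protocol can be approved.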